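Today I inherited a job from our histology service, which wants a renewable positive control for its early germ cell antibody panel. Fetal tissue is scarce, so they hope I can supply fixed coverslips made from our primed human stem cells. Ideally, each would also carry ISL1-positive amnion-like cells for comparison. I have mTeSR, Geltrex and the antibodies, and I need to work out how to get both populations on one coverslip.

Getting both depends on when I put matrix over the cells. My habit would be to let them settle until tomorrow, but that gives epiblast-like or amniotic cysts with no germ cell-like cells. A perfectly good antibody panel could then appear faulty.

I will therefore overlay two hours after seeding. The coverslips get 1% Geltrex for an hour at 37°C, followed by 30,000 single cells/cm² in mTeSR with 10 µM Y-27632. The overlay is mTeSR with 4% (v/v) Geltrex, prepared cold. Coming so soon, it must also carry 10 µM Y-27632. I will remove that ROCK inhibitor 24 hours after seeding and keep replacing the overlay daily.

Only a few percent of cells will be germ cell-like on day 3, so day 8, at around a fifth, should make a more convenient control. Before handing anything over, I will count TFAP2C/SOX17/NANOG-positive cells against all nuclei on a sister coverslip, using trusted antibodies, and check ISL1 too. These cells can stand in only for early germ cells.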